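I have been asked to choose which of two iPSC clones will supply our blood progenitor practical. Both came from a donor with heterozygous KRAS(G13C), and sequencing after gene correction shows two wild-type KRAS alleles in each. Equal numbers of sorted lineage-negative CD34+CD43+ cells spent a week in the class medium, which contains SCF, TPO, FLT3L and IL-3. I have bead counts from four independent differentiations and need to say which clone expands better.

Compare the existing counts and take the clone that reliably yields more. For each well, I will calculate cells = viable events × beads added / bead events, then divide by the number plated. I will pair the clones within each differentiation and treat differentiations as the replicates. If neither leads consistently, either will do.

The donor's history made me pause over the medium. Progenitors carrying KRAS(G13C) can survive and cycle better than wild type in SCF plus FLT3L, yet yield fewer cells once IL-3 is present, even while the survivors show raised BCL-xL. Labs have had mixed results with that reversal, so anyone comparing those genotypes should check it with and without IL-3.

Both of my clones are corrected, however. There is no mutant allele whose effect the cytokines could reverse, and I am attributing nothing to KRAS. The counts also come from the very medium the students will use. A cytokine panel would not change this decision, so I will do the ordinary comparison today.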